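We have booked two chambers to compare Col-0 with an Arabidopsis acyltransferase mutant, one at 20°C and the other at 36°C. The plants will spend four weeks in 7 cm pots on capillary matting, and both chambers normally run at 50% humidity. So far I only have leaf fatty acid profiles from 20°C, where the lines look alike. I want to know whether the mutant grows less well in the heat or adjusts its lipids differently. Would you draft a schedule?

The most important change is to run the hot chamber at 80% relative humidity or higher. At your usual setting, both lines could stall or die, hiding any difference. Wet matting is unlikely to save them, because the probable trouble is water leaving the leaves faster than roots can supply it. Humid air allows about a month of vegetative growth at 36°C.

1. Before sowing, heat the chamber and place a logger at plant height. If it cannot hold 80%, add a humidifier or vented covers, then recheck the temperature. Try some Col-0 first, since this minimum comes from one laboratory and lacks a published humidity series.
2. Match the chambers by vapor pressure deficit: VPD = 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), in kPa, for T in °C and RH in percent. At 36°C, going from 50% to 80% lowers it from about 3.0 to 1.2 kPa. Your controls are already near 1.2 kPa.
3. Give all seedlings seven days at 17°C. Continuous light at 120–150 µmol m⁻² s⁻¹ is suitable.
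4. Transfer them with the genotypes intermixed. Maintain the humidity throughout, keep watering, and count leaves weekly. If growth stops, compare humidities at 36°C before calling either line sensitive.
5. Harvest expanded rosette leaves after 25–30 days. Major changes in 18-carbon fatty acids can take more than a week, so early sampling understates the response.
6. Run fatty acid methyl esters by gas chromatography and calculate the double bond index, Σ(mol% × number of double bonds)/100.
7. Check Col-0 before interpreting the mutant. At 36°C it should have kept making leaves, with 18:3 near 20 mol%, very little 16:3, and an index around 1.5.

Take any seed you need from the cool plants, as the hot ones will be sterile. State the measured humidity with every claim about heat tolerance.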